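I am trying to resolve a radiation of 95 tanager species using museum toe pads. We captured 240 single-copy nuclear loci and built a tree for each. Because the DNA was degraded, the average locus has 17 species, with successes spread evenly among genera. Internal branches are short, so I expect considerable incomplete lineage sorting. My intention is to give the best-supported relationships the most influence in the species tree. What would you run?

A quick hybrid weighted ASTRAL tree could misplace more tanagers than unweighted ASTRAL-III would. Weighting helps at 20–60% random missingness, but your loci lack 82% of species, where it can fall behind.

Give your original gene trees to Asteroid, unweighted ASTER and ASTRAL-III, then mark every disputed grouping. Should further filtering push you past 90%, ASTRAL-III may also struggle, so feed Asteroid's splits into its search. Support-weighted ASTRID would be my pick only if recovery followed clades. These cutoffs are tentative, and simulations copying your recovery pattern can test them.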